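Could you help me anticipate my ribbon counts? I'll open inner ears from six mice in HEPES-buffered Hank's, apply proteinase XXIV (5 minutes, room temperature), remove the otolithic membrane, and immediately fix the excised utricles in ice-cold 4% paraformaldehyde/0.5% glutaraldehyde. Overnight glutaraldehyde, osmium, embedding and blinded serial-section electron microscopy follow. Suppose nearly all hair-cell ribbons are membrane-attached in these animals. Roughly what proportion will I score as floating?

You should score very few as floating, roughly a few percent or less, in line with the true state of these animals.

The step one might question is the dissection, since the tissue is alive and being handled before it is fixed. To inflate your count appreciably, that interval would have to break the anchorage of many ribbons and let them move visibly away from the membrane. That is unlikely here. Ribbons are held at the active zone by an intracellular protein scaffold that includes bassoon. Proteinase XXIV acts outside the cells, where five minutes at room temperature loosens the otolithic membrane, and it has no access to that scaffold in intact hair cells. Lifting the otolithic membrane mainly stresses the hair bundles at the apical surface, whereas the ribbons sit basolaterally, within the epithelium. Hair cells also routinely retain working ribbon synapses through much longer dissections for physiological recording.

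Fixation then follows immediately. The utricle is thin enough for aldehydes to reach the hair cells quickly, and the glutaraldehyde cross-links the ribbons in place before osmium treatment and embedding.

Serial sectioning deals with the main reason an attached ribbon can look free. A single section may pass through its body and miss the anchor, but following it through adjacent sections reveals the contact with the presynaptic density. Score a ribbon as floating only when it is unattached throughout its full extent, and report the proportion for each of the six mice. With blinded scoring, you should find nearly all ribbons at the membrane, surrounded by their vesicle halos, with only an occasional one free in the cytoplasm.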